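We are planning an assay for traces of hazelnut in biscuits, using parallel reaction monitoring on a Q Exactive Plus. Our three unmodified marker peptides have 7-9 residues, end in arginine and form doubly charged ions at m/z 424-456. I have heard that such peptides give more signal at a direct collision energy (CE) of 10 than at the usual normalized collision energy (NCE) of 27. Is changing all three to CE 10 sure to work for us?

It is very likely to help, although 10 will not necessarily be best for all three. On your instrument, peptides fitting that description usually give their greatest fragment signal at CE 10-12, and individually chosen energies beat NCE 27. Coming from hazelnut does not change how a peptide fragments. Still, a marker can peak a step or so higher, and the occasional peptide prefers NCE mode.

A short series settles the choice. Inject equal portions of digested hazelnut standard, beginning at CE 10 and adding 2 each time until the signal is plainly falling. Totaling the ten largest fragment peaks is a convenient way to compare runs. Do not center the search on 21, the approximate conversion of NCE 27, because that is about double the usual optimum. Run your NCE comparison separately. A steady decline from 10 is common and means that the maximum sits at the instrument's lower limit.

Next, spike the standard into hazelnut-free biscuit digest and look for overlapping peaks. If you must quantify on a cleaner fragment, consult its own curve. Set each marker to 10 unless another setting gives it more clean signal.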